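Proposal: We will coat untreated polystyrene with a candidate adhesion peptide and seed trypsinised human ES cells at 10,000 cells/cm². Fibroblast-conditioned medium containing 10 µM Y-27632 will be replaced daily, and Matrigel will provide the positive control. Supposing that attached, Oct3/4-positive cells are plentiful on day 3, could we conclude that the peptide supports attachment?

Review: The argument assumes that the underlying surface holds nothing, although no dish tests this. Adhesion depends on the medium and the state of the cells as well as the surface, so a supposedly inert background can produce the entire effect. Here the background is bare plastic, and an inactive peptide could take credit for cells that would have settled there anyway.

In conditioned medium with continuous 10 µM Y-27632, sparse human ES cells attach to untreated polystyrene and self-renew, mostly separately. The drug loosens their myosin II-dependent junctions, but how it permits attachment is unresolved. Add uncoated dishes with identical medium, dose and density, and credit the peptide only with attachment above that baseline. Also compare coated and uncoated dishes in mTeSR with 10 µM inhibitor, where the cells fail to attach to bare plastic.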